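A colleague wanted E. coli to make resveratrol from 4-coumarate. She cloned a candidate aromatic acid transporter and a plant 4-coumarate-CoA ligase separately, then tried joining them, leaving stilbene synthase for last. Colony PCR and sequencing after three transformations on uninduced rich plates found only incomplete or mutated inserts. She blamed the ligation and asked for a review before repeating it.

Colony screens show only the plasmids that cells survive carrying. Here, background expression could import and activate trace aromatic acids from the medium, tying up CoA and leaving mutants to form the colonies. Repeating the ligation would not change that.

She should insert stilbene synthase before or alongside the other two genes, on the same plasmid. Using host malonyl-CoA, it releases CoA from coumaroyl-CoA, and low activity may suffice. This extrapolates from benzoate and is untested for coumarate, so she should compare intact clone recovery with and without the synthase.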